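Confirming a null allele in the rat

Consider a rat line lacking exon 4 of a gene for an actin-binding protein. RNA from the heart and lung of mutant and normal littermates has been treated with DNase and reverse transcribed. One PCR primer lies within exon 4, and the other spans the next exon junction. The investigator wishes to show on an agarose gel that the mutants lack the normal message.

Band size alone cannot settle this question. Retrocopies, which are spliced mRNAs reinserted into the genome, survive the deletion and may retain both primer sites. When transcribed, they give true nulls a normal-sized band despite clean no-RT controls. Therefore, first search genome assemblies with the mRNA sequence for intronless matches. If any exist, sequence several cloned products, or digest with an enzyme that cuts only the parent gene's product, using pure parental product to verify complete cutting. Disappearance of the parental fragments in mutants demonstrates loss of the intact message.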